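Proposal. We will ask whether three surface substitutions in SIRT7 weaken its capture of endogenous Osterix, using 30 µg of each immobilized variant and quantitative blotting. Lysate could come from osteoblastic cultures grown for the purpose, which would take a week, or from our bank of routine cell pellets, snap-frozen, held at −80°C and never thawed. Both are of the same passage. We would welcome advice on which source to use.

Review. Most readers will worry about proteolysis in storage, but pellets kept unthawed at that temperature should be sound.

I am more concerned with the period before harvest, when the prey shares a cell with working copies of the bait enzyme. Affinity often falls once substrate becomes product, and even perfect storage only preserves whatever state the cell had reached.

Osterix from routine cultures binds SIRT7 poorly, probably because it is already largely deacylated. Your inputs would look excellent, yet with wild-type capture near background you could not see a mutant doing worse, and might call an important residue dispensable.

Grow the new cultures, because they let you inhibit deacylation before lysis. Freshness alone won't help, and no inhibitor added to a thawed pellet will replace missing acyl groups. Give half the dishes 10 mM nicotinamide for 24 hours and the rest vehicle. Test 500 µg of each lysate on wild-type and tag-only resin, overnight at 4°C without added NAD⁺, normalising to the respective inputs. Once treated lysate gives a clear wild-type signal, divide a single batch among the variants.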